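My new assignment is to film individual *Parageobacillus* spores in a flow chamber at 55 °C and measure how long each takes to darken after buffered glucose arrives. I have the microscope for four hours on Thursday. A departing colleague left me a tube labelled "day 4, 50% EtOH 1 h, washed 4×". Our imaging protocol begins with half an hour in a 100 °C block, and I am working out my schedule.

I should skip the heating block and load these spores as they are. The label tells me that ethanol has already activated them. Boiling them now could leave no more than one in twenty germinating, despite those washes, and I would have almost no events to time. If I want heat activation, I need a fresh crop cleaned only with water.

This behaviour is documented for just a handful of strains. Before Thursday, I will check heated and unheated aliquots with and without glucose, and film only a preparation that responds.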